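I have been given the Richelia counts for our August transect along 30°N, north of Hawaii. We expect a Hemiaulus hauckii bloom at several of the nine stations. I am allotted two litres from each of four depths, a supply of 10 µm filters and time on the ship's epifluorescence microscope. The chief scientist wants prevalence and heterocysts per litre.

Ordinarily I would count yellow-orange trichomes on the filters, but that could miss essentially the whole association. In these blooms Richelia can fluoresce only red, like the host's chloroplasts, and optical interference from the filter hides it. I could record zeros where almost every cell is occupied.

So my filters will give me H. hauckii per litre, and I must request a gentle net tow at every station. I'll mount the living catch in seawater on glass, count cells from many chains, then press the coverslip to crush them slightly and tease the contents apart. With optics that pass red, any trichome with a terminal heterocyst makes its host positive. I'll record colour and heterocyst number, call a cell negative only after dispersing its contents, and tally unreadable cells separately.

Prevalence is positives divided by hosts scored. Heterocysts per litre is then hosts per litre × prevalence × mean heterocysts per positive host. Variation among chains and tows will give my uncertainty, and I must state that I am assuming the tow ratios hold at all four depths.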